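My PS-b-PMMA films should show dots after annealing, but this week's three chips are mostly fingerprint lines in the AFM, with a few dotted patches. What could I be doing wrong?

Most likely your cylinders are lying down, which looks like fingerprints from above, and the dotted patches are where they still stand upright. Assuming this is the usual PS-rich polymer, I would check three things.

The first is the neutral layer, especially if all three chips came from one wafer. An incomplete brush lets PMMA wet the oxide and pulls the cylinders flat. Graft onto freshly plasma-cleaned silicon, typically at 170 °C under vacuum for 48 hours, then rinse well in toluene. Expect roughly 4 to 7 nm, depending on molecular weight, and a water contact angle near 80°. Check the composition too, since PMMA cylinders usually prefer about 60 to 70% styrene, a little more than lamellae do.

Next is film thickness. Upright cylinders have a limited window, and a new solution or spin speed can take you outside it. Measure an unannealed film and aim for about one cylinder spacing, often 35 to 40 nm for a polymer near 67k. If the dotted patches coincide with height steps or colour changes, thickness is probably involved.

Third is the anneal. At lower temperatures PS favours the free surface, which encourages parallel cylinders. Try 220 to 230 °C for 10 minutes under nitrogen or vacuum, timed from when the chip is hot. A preheated metal block helps, because samples heat slowly in a vacuum oven.

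The quickest test is to spin films at about 0.8, 1.0 and 1.2 times the spacing on both your current brush and a fresh one, then anneal all six together at the higher temperature. Dots only on the fresh brush implicate the substrate, dots at just one thickness give you your window, and dots everywhere point to the old anneal.

If lines persist on all six, make fresh solution from the dry polymer and check the label, since a mix-up or contamination with a lamellar grade can give much the same picture.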